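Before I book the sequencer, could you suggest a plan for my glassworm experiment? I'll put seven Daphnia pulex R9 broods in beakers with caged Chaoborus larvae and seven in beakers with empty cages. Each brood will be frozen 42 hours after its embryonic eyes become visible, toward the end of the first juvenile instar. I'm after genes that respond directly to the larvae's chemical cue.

Book fourteen libraries, one per brood. R9 at that age separates into two expression groups, which differ more than exposed and control broods do. Unequal representation of your treatments in them would produce misleading hits.

Start with a principal component plot of the 500 most variable genes. Shade it by treatment and by kkv and nvd1, whose expression increases before molting.

Even marker levels call for your ordinary test. If the two treatments share no marker range, first try recording molt times in spare beakers.

If the markers track the groups and treatments overlap, a workable option is to compare within a group holding replicates of each. Calculate a score as the first principal component of both markers' variance-stabilized counts, then test `~ score + treatment` versus `~ score` by likelihood ratio.

*"Does anybody know why broods of the same age would split?"*

The leading explanation is a lag in the molt cycle, because one group is low in both markers. Controls appear in both groups, so the cue can't be the whole story, and whether it delays molting is unsettled. Since correction could remove a real response, put the uncorrected results in your paper as well.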